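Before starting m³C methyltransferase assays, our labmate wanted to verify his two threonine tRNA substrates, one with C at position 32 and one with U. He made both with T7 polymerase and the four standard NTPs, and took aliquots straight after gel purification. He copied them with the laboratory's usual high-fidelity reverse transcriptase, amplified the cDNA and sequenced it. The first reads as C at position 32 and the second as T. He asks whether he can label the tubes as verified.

A T at position 32 of a threonine tRNA needs care when the RNA has come from cells or has met a methyltransferase. It can then reflect miscopying of m³C, and the size of the signal depends on how the reverse transcriptase handles that base. General fidelity is a poor basis for choosing an enzyme in that setting, and ProtoScript II is a good starting choice because it reads through while misincorporating.

These aliquots were made from standard NTPs and sampled before any methylation reaction. They contain no m³C. Choosing an accurate enzyme was therefore appropriate, and the base calls can be read at face value: the first substrate has C and the second has U.

He should finish in the ordinary way by aligning each read to its intended sequence, checking that the calls are clean, and confirming that a control without reverse transcriptase gives no product from leftover template DNA. If those checks pass, he can label the tubes and begin his assays. Neither a demethylase control nor a change of enzyme is needed.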